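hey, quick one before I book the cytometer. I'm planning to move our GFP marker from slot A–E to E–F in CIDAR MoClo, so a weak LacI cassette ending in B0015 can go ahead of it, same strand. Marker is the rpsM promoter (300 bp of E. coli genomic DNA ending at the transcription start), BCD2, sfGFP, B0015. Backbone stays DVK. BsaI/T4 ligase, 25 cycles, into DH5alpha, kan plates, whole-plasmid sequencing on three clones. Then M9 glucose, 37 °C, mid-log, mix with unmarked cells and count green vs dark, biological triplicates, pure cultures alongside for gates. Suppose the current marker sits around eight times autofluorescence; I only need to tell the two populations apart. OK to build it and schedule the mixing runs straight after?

Moving the marker matters only if it makes green cells dim enough to be counted as dark. An eightfold signal over autofluorescence gives useful but limited room, and a correct plasmid sequence would not by itself guarantee the same brightness.

The obvious candidate is the new sequence upstream of the promoter. A changed fusion site and neighbouring terminator can alter a short promoter, because they lie where RNA polymerase makes upstream contacts. Here the junction is about 300 bases from the transcription start, so the core promoter and its immediate surroundings remain native. The transcript also keeps the same beginning, and BCD2 keeps translation initiation consistent. There is little reason to expect a large drop by this route.

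The LacI cassette could interfere through readthrough, supercoiling or repression. However, it is weakly expressed and ends in a strong double terminator, and any leakage on the same strand would tend to add GFP transcript. Weak transcription should produce little supercoiling, and the rpsM promoter is not a LacI target. Keeping DVK should preserve copy number approximately. The two B0015 copies form a direct repeat whose recombination would delete the marker, but the repeat is short, DH5alpha is recA deficient, and whole-plasmid sequencing would identify a deleted starting clone. Later deletions should be rare over a short experiment.

The remaining concern is overlap between the two fluorescence distributions. The pure cultures measure this directly, in the same medium and growth phase as the mixtures. A dim tail or a dark subpopulation in the marked culture would therefore be visible when the gates are set. Even a rough twofold loss would leave the marker at about four times background, which would probably still allow classification.

The risk of losing the distinction between green and dark cells appears low, and confidence in that judgement is fairly high. Go ahead with the build and schedule the mixing runs as planned.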